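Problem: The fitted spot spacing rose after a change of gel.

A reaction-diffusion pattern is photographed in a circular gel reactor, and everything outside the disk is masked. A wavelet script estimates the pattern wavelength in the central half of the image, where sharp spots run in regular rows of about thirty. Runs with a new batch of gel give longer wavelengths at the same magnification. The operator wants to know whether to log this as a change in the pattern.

Log it as a change in pattern wavelength. A wavelet fit can mislead when an image is nearly uniform, because the mask edge may then determine the answer. Such images need comparison with a uniform field inside the same mask. Here, dozens of distinct repeats lie far from the rim, so the script has real periodicity to measure and that control is unnecessary. Average the local wavelengths within each run, compare the batches using runs as replicates, and report the difference with its confidence interval.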